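How do you know that your blank is blank? Mycobacterial researchers mutate a protein's secretion motif to stop export, yet surface extracts can still contain it, possibly because partner proteins help with targeting. Calling that band background throws away the real signal.

Liposome researchers assume that enclosed enzyme contributes nothing before lysis. But tPA in freeze-dried echogenic liposomes already cuts small substrates, so subtracting the intact reading hides it. By different routes, both end up subtracting what they came to measure. This brings me to your analysis.

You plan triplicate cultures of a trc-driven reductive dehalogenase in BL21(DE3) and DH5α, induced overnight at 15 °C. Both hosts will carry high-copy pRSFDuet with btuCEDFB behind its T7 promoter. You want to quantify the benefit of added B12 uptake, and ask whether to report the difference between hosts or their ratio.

Either calculation needs a reference with no added function, and an undriven but plentiful component may retain a good deal. DH5α, lacking T7 polymerase, is your motif mutant or intact liposome. Its reading will probably be high enough to make the helper seem useless or harmful.

In DH5α this plasmid can roughly double activity and cobalt loading, perhaps through background transcription. You also have a complication of your own: that host can outperform BL21(DE3) severalfold with the same plasmids. So make trc in DH5α your starting system, and grow triplicates with helper and with empty vector, all with 1 µM hydroxocobalamin. Report the ratio between those, using product per amount of cells.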